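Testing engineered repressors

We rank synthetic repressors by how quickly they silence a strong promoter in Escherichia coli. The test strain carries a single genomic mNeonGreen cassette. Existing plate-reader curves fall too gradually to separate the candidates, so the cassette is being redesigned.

A hastily chosen AAV degradation tag could make unrepressed cells look silenced. Although useful on plasmids, it can erase single-copy fluorescence.

1. Start with the slower ASV tag, because mNeonGreen is unusually tag-sensitive and should still halve in about an hour.
2. Compare unrepressed cells with nonfluorescent cells and an untagged reporter at the same locus, to establish that enough signal remains.
3. Measure decay after blocking translation, and confirm a known shutoff before ranking anything, because outcomes differ between labs.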